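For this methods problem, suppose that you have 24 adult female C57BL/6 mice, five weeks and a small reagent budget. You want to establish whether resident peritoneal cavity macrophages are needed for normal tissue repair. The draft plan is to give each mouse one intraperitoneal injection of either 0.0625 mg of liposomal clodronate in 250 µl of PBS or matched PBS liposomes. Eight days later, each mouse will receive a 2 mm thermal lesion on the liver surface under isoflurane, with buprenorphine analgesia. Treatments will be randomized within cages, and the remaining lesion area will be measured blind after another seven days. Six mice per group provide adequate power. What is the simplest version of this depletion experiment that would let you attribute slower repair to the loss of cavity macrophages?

Your two groups would show whether clodronate treatment slows repair. Attributing that to missing cavity macrophages depends on what else the injection leaves changed.

Isoflurane, buprenorphine and surgery are shared, and PBS liposomes control for the lipid. Free clodronate clears quickly, and eight days allows blood monocytes and neutrophils to turn over, so direct effects on them should have faded. Resident cavity macrophages recover slowly, so they should still be scarce at injury.

Two alternatives remain. Liposomes drain from the cavity and can kill Kupffer cells, which help repair the liver. Your low dose and delay reduce that risk without excluding it. Killing macrophages also provokes inflammation and recruits monocyte-derived replacements, which PBS liposomes will not reproduce. Either change might slow healing, and confirming depletion by lavage would not distinguish them from the loss of resident cells.

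Returning the missing cells tests both, because restored mice have had the same drug exposure and cell death. The eight-day gap helps here, since little liposomal drug should remain to kill a late graft.

I would use three groups of six: PBS liposomes, clodronate, and clodronate plus resident cavity macrophages. That takes 3 × 6 = 18 mice, leaving 24 − 18 = 6 untreated syngeneic donors. On day 7, give each restored mouse one donor's macrophages intraperitoneally, and give the other groups vehicle. Injure on day 8 and measure on day 15, keeping your randomization and blinding.

Take two precautions. Enrich the donor macrophages by negative selection, since whole lavage contains many B cells that could affect repair. Also stain an endpoint lavage for F4/80 and Tim4 to check depletion and engraftment.

If these cells are needed, I expect larger lesions after clodronate and a return toward control size with transfer. I am fairly confident that pattern would support your attribution, though much less sure that repair will slow at all. Slower repair without rescue would leave the cause unresolved.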